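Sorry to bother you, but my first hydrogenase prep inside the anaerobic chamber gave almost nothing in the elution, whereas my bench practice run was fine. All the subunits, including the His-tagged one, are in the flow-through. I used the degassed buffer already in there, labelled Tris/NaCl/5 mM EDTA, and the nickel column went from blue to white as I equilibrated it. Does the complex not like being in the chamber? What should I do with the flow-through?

The EDTA is the culprit, and your complex is probably fine in the chamber. EDTA pulled the nickel off the resin, which is why it turned white and the His tag had nothing to bind. It's a common mishap, and the flow-through is worth rescuing.

1. Keep the flow-through cold, sealed and anaerobic, and process it today if you can. Otherwise, add 10% glycerol and freeze it in liquid nitrogen in suitable sealed vials.
2. Make the buffer from your bench run without EDTA, including any detergent. Degas it and let it equilibrate in the chamber, ideally overnight.
3. Remove the EDTA before reloading, or it will strip the column again. Use a desalting column for small volumes, or dialyse against two or three changes of 50 volumes of anaerobic buffer.
4. Use a fresh column, or recharge yours with five column volumes of water, one of 100 mM nickel sulfate, five of water and then five to ten of anaerobic buffer. It should stay blue.
5. Reload slowly, then wash and elute as before, saving every fraction for a gel and activity assay.

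If buffer exchange is awkward, an EDTA-tolerant resin such as Ni Sepharose excel can take the sample directly. Check for dithionite or DTT in any shared buffer too, since these can reduce the nickel and turn it brown, and label a bottle as your own.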